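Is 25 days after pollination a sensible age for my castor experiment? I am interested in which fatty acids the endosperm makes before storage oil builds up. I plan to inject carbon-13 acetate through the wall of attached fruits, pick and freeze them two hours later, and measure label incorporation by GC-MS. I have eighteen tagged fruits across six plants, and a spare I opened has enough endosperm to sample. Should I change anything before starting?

Go ahead at 25 days, since that is the stage your question concerns.

Age becomes a problem when injected seeds must keep developing for weeks, as in Agrobacterium tests of genes affecting oil composition. Castor seeds given that treatment at 20–30 days almost all abort over the following 20 days. For that work, people inject near day 40, at peak oil synthesis, and allow for losing half or a little more even with a thin suspension and a second hole for venting.

Your fruits are frozen two hours after injection, so delayed abortion has no time to remove any samples. There is no reason to double your numbers, and moving to day 40 would measure storage oil synthesis instead of the early metabolism you want.

Use the ordinary design. On each plant, give two fruits labeled acetate and one unlabeled acetate to establish natural isotope abundance. Keep the volume, time of day and labeling interval constant, freeze promptly in liquid nitrogen, and treat the plant as your biological replicate.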